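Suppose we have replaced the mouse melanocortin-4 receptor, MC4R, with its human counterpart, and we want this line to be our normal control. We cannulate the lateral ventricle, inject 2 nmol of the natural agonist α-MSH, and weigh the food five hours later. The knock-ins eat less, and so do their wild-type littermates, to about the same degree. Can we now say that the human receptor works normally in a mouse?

We cannot, because a less sensitive receptor still reaches the full response when given enough agonist, even the natural one. Our dose is roughly fifty times too high to be informative. Find the smallest dose that reliably suppresses feeding in wild-type littermates, then give both genotypes vehicle, that dose, and five times as much. Start with 40 and 200 pmol of α-MSH, but run a pilot, since the evidence for those amounts is thin. Test the genotype-by-dose interaction. If knock-ins fall behind only at the low dose, their sensitivity is reduced.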